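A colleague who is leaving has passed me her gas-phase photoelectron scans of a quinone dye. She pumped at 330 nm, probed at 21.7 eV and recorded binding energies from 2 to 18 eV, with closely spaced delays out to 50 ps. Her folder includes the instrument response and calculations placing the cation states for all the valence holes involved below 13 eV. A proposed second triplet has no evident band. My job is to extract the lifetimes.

These spectra form when the probe takes away the excited electron while the hole stays put. Each neutral state therefore feeds a particular cation state. A slow intermediate can go missing when its hole is so deep that the probe cannot reach that cation, a particular worry for triplets unlike any low singlet.

Here, however, the photon carries 21.7 eV and the relevant cations lie below 13 eV. Electrons should leave with more than 8 eV even before I count the excitation energy, and her recorded window covers those channels. The second triplet is within reach, so I can use the ordinary analysis.

First, I will subtract the spectrum taken before time zero, remembering that ground-state depletion gives negative features that can overlap excited-state bands.

Second, I will integrate separate binding-energy regions and assign them using her calculations.

Third, I will fit sequential kinetics convolved with her instrument response, beginning with the fewest components. A band that decays as another rises will support transfer between them.

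Fourth, I will inspect the residuals across energy and delay, adding a component only if they show reproducible structure. I will also follow band positions, since vibrational relaxation can shift a band without changing the electronic population.

Fifth, I will estimate uncertainties by fitting the individual scans separately. Anything too quick for the instrument to resolve gets an upper limit.

If the second triplet still leaves no trace, I will check whether its predicted band sits beneath a neighbor. Failing that, the usual reading is reasonable: if the pathway passes through it, it empties too quickly to build up. I will report the resolved constants as gas-phase lifetimes with that qualification. I see no reason to request another probe or a solution experiment.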